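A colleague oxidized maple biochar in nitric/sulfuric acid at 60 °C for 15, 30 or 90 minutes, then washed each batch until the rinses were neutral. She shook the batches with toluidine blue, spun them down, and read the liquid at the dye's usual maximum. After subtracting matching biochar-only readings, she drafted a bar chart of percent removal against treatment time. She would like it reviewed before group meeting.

Subtracting a matched blank is the natural first move, but it only removes the color of whatever the char releases. Harsh oxidation, as in the 90-minute batch, can produce soluble fragments that outlast washing and apparently bind dye, red-shifting it about 35 nm. The resulting drop in absorbance looks like removal.

She should hold the chart and scan each test supernatant, its blank and a dye-only control. After subtraction, the band must have the control's position and shape within replicate scatter. Known dye additions to solid-free blank liquid should also match buffer standards once corrected. The shorter treatments are less suspect, but that boundary is poorly established, so all three need checking.

A batch that passes gets a bar, calculated as 100 × (C0 − Cf)/C0 from control concentration C0 and remaining concentration Cf. A shifted batch gets no bar or rank, only a note describing the leaching and shift and saying that this assay cannot quantify it. Rereading at the displaced peak is unsound because free and bound dye may absorb unequally.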